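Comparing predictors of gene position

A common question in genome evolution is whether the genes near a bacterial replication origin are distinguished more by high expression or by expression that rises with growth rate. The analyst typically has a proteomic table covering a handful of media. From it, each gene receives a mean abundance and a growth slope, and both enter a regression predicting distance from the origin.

This contest unfairly favors the mean. Slopes need more conditions, often change sign between studies, and lose predictive strength when noisy. Before comparing, fit ln(copy fraction) against growth rate separately in every wild-type, steady-state dataset spanning at least twofold in growth rate. Combine each gene's slopes k as Σ(k/SE²)/Σ(1/SE²), where SE is the standard error. Then rebuild both predictors from about 100 random subsets of conditions at several sizes. If the slope's standardized coefficient is still strengthening at full size, its importance is probably understated, and the ranking remains provisional.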